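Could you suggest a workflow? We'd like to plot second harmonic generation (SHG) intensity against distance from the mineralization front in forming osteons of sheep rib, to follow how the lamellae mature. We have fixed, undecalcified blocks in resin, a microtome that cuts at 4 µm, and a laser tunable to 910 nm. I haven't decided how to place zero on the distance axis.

Your zero is defined by one substance, while your image is made by another. Whenever that is so, the most conspicuous edge invites you to use it, although it only marks where the signal changes. Nor need a stronger signal mean more material, if order and composition vary along the profile.

SHG comes from ordered collagen, which extends past the mineral into deep osteoid. What you couldn't guess is that this layer, despite having far fewer fibrils, is brighter than mature bone in thin undecalcified sections. Attenuation by mineral is a possible reason, still unproven. Starting at the bright edge would put zero roughly 8 µm too far toward the canal, and reading the curve as fibril content would put the maximum where fibrils are scarce. The band varies in width and is sometimes absent, so a fixed offset won't help.

Take zero from a mineral map of the section you actually image. First record SHG unstained, detecting at 450–460 nm, with osteoid and bone in one frame and the gain adjusted on the osteoid. Then map calcium and phosphorus, and register on osteocyte lacunae. Set zero by a consistent criterion on the calcium rise, and treat that gradient, about 10 µm wide, as its own zone. Provisionally label the adjoining band with SHG but hardly any mineral as deep osteoid. Expect your curve to be higher there than in similarly oriented bone, and estimate how much higher across your own animals, since the evidence is limited and no ratio is established.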